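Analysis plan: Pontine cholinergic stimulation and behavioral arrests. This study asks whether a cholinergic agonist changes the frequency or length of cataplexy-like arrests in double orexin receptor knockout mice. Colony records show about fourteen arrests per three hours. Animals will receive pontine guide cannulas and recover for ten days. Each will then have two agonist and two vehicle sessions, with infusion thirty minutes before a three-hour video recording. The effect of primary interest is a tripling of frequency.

**Control rate.** We will assume 0.7 arrests per vehicle session, or 5% of the colony rate. Implantation followed by infusion shortly before recording can almost eliminate arrests, and a conventional surgical allowance of one half would overstate the rate about tenfold. We expect roughly half or more of vehicle sessions to be empty and will retain them as valid observations.

**Pilot.** Because this assumption rests on little evidence, pilot animals will be recorded preoperatively, after recovery without infusion, and after vehicle. This distinguishes the implant's contribution from the infusion's. The measured vehicle rate will replace the assumed one.

**Sample size.** For 80% power at a two-sided 5% level, we will use n = 7.85 × [1/m + 1/(Rm)] / (ln R)², where R is the rate ratio and m is the vehicle count per mouse across both sessions. With R = 3 and m = 1.4, seven mice are required. If 2% or 10% of arrests remain, the requirements are sixteen and four. Negative binomial simulation from the pilot will set final enrollment.

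**Scope.** Detecting a halving would take about 35 mice, so a null result will not exclude suppression. Any follow-up on suppression must first establish a higher vehicle rate.

**Frequency.** Sessions will occur in random order, four or five days apart. Agonist and vehicle counts will be compared within animals using a negative binomial model with a mouse effect.

**Duration.** Episode length will be analyzed separately. Because lengths are roughly exponential, a mean of N episodes has a relative standard error near 1/√N. Ten vehicle episodes give about 30%, which cannot establish that duration is unchanged.

**Reporting.** Preoperative rates, wheel running and inactivity will accompany the results. Any increase that remains below the preoperative rate will be described as possibly reflecting, in part, relief of procedural suppression.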